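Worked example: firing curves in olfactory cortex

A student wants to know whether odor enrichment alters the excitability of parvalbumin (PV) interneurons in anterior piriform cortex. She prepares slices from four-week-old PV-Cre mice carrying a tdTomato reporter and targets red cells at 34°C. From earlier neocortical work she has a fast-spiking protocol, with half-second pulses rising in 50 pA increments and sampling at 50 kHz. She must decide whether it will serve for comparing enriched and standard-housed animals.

The protocol will serve. Transferring settings between regions fails when a transgene labels only a subset of interneurons and that subset changes, often with sparse or displaced labeling as the clue. G42 behaves this way, marking slower, adapting, high-resistance cells in piriform cortex. This student, however, is using PV-Cre, which labels the local PV population broadly. Nearly all its labeled piriform cells contain PV, and they are fast-spiking much like those in neocortex.

She can therefore plan for resistances somewhat below 100 MΩ, spikes about 0.4 ms wide and maximum rates approaching 200 Hz. Voltage change equals current multiplied by resistance, so at 75 MΩ each 50 pA increment moves the membrane by a little under 4 mV, which is suitable spacing.

She should balance the bridge, measure passive properties with small negative pulses, and increase the current until firing levels off, adding finer steps near threshold if she needs a precise rheobase. She can then compare firing curves between housing groups, accounting for cells that come from the same mouse.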